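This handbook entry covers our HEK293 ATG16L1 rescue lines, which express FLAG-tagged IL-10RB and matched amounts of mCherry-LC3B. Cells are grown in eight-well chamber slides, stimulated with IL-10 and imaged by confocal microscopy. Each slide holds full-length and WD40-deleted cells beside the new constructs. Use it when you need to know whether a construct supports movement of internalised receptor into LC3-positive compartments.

1. Pretreat with 75–100 nM bafilomycin A1 for one to two hours. IL-10 alone yields barely any overlap, probably because contact is transient.
2. Add 50 ng/ml IL-10 for 30 minutes, retaining the drug. Although it inhibits some WD40-dependent processes, it makes this one visible.
3. Fix, then score the share of receptor vesicles bearing LC3 per cell, because vesicle numbers also vary with genotype.
4. Compare constructs only if full-length clearly exceeds the deletion. These timings are not well established, so adjust them using that pair.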